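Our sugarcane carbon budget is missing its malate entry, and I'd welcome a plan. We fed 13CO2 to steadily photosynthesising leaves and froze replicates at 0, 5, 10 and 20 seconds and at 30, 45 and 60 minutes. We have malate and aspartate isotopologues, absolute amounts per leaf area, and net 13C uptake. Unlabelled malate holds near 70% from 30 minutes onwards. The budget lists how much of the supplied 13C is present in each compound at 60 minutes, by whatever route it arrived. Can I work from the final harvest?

A hasty calculation would take 30% of total malate and call that the amount of 13C, overlooking molecules that carry two, three or four labelled atoms. Count those atoms, and the final harvest is exactly what you need.

Late malate labelling does cause trouble when it is used to size the pool working in the C4 cycle. It can include non-photosynthetic malate that labels over minutes, making it an upper bound. Reports differ on how much this matters, so for that question you would check it against an early regression of unlabelled malate on unlabelled aspartate. Your budget, however, counts label arriving by any route. Slowly labelled malate belongs in it, and removing that malate would leave real tracer unaccounted for.

Use the ordinary mass balance.

1. Correct the 60-minute distributions for natural isotope abundance. Confirm that the same correction leaves your time-zero leaves essentially unlabelled.
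2. For each leaf, express the isotopologues m0 to m4 as fractions summing to one, where the number denotes how many labelled carbons the molecule contains.
3. Calculate the mean number of tracer atoms per molecule as m1 + 2 × m2 + 3 × m3 + 4 × m4.
4. Multiply this by that leaf's total malate per unit area, with no deduction for inactive pools. This gives the tracer 13C held in malate.
5. Divide by net 13C uptake per unit area over the hour, and multiply by 100 to obtain malate's percentage of the budget.
6. Report the mean and confidence interval across leaves.

Use only the 60-minute samples for this entry, because molecules that are already labelled can keep gaining 13C while m0 stays flat. Describe the result as "13C recovered in total leaf malate at 60 minutes", and handle aspartate in the same way.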